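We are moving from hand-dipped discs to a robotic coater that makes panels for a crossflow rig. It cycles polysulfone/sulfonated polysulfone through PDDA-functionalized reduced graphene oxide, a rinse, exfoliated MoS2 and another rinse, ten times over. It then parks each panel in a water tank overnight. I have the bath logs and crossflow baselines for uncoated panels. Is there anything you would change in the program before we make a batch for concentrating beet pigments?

Parking panels directly in water is the usual way to protect pores and prevent restacking, but it can let a fresh coating separate from its support. Robotic dipping relies on the same electrostatic attraction as hand dipping, so it carries the same risk.

Insert a stop after the final rinse. Hold each panel at 60 °C for 10 minutes, and then send it to the tank. Never leave it hanging in air overnight, because the support will dehydrate and lose permeability. With your nanosheet polycation, the short treatment should preserve around four fifths of the flow.

These settings rest on limited visual evidence, and large panels may dry unevenly. First soak treated and untreated panels, looking for drifting brown film and pale patches. Compare their permeabilities, calculated as volume/(area × time × transmembrane pressure), with those of bare panels handled identically. A drop exceeding the support's own points to restacking. Use the least drying that prevents shedding, and confirm that steady-state polyethylene glycol rejection survives storage before running beet extract.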